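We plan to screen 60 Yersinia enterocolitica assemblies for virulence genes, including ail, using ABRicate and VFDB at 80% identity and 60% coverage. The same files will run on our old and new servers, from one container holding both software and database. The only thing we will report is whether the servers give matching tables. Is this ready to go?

Most people would ask about version differences, but your shared container takes care of those.

What catches my eye is that a stored sequence has to stand for all versions of a gene. When a sample's version lies too far from it, the search records nothing, and anyone counting carriers gets too few. With your settings, ail can go unreported in every Y. enterocolitica genome that has it, probably for that reason, even though other genes and Y. pseudotuberculosis ail are found. A claim of absence would need a same-species carrier as a control, plus annotation.

You, however, are reporting only agreement between machines. The gene may well be missed, but two correctly working servers will miss it alike, so your answer cannot change. Run the plan as written, sort both tables, and compare the hits, coordinates and scores.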